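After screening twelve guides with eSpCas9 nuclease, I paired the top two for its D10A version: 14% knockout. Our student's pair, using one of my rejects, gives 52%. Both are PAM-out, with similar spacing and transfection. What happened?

Most likely, your screen ranked something that doesn't carry over to paired nicking. A guide that is weak with eSpCas9 nuclease, including one with an extended or truncated spacer, can work well in a D10A pair. The reason is unsettled. The nuclease needs both its HNH and RuvC domains, whereas D10A uses only HNH, so poor RuvC cutting may stop mattering. A strong partner may also compensate for a weak one.

For your own pair's 14%, I'd consider three explanations, in this order:

- Your guides work poorly together with eSpCas9 D10A, despite cutting well singly. Try other partners before dropping either.
- Your pair edits well but leaves functional protein, through in-frame deletions or a dispensable region. Move to the student's target region.
- Something changed during recloning. Sequence both constructs. An added 5′ G alone is no reason to discard a guide, though a mismatched one needs testing in the pair.

The quickest test is to sequence the target from both pools, preferably by amplicon sequencing, because Sanger deconvolution can miss larger nickase indels. Few indels point to nicking or the constructs, while plenty of indels with little knockout point to repair outcome or position. Where the geometry allows, pair each of your guides with the student's opposite-strand guide to see whether a new partner helps.

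For now, use the student's pair after checking its predicted off-targets, as 52% is ample for cloning. Next time, screen PAM-out pairs directly with eSpCas9 D10A, giving each guide several partners where possible, and don't drop a guide on nuclease activity or spacer length alone.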